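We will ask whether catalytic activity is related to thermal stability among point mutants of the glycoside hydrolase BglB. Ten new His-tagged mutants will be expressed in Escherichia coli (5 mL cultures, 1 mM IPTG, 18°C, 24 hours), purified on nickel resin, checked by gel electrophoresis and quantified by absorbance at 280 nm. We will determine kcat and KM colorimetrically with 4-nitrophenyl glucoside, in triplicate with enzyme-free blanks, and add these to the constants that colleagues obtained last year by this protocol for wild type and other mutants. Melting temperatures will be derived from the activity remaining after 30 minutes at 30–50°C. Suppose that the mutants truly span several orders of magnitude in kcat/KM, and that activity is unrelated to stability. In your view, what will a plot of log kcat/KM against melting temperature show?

My first question is whether pooling two years of measurements could manufacture a pattern. Differences in protein purity, active fraction, assay temperature and pipetting might shift kcat/KM by roughly twofold, or 0.3 log units. The mutants span perhaps three or four log units. To create a convincing trend, the batch offset would have to approach tenfold and coincide with a shift in melting temperature. With a shared protocol and checked protein, I think that unlikely, and a fresh wild-type preparation would reveal it.

Next I wonder whether the signal runs out. Taking a rough wild-type turnover of 10 per second, a mutant a thousand times slower, at 1 µM, releases about 36 µM nitrophenol per hour, which is readily measurable. Another ten- to hundredfold loss approaches the blank. The weakest mutants may therefore have no measurable melting temperature, trimming the bottom of the plot. But each heating curve is normalised to that mutant's own activity, so slow enzymes do not automatically look unstable.

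Could unstable mutants instead look slow because they unfold before assay? Losing half the active protein costs only 0.3 log units. Expression at 18°C and kinetics run comfortably below the melting transition should keep losses modest, except perhaps for a mutant already failing at 30°C.

I expect a scattered cloud with no convincing slope, spanning several log units vertically and several to perhaps fifteen degrees horizontally. Old and new mutants should broadly overlap, and any that are too inactive to give a melting temperature should be reported separately.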